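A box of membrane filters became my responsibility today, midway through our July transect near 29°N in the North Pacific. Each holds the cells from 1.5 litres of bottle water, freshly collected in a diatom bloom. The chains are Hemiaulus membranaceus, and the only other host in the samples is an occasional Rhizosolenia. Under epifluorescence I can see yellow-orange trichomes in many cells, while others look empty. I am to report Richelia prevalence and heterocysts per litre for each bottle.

A filter count depends on the symbiont's orange fluorescence standing out from the red of the host's chloroplasts. Before spending days at the microscope, I should ask whether that contrast holds for my material.

It can fail in Hemiaulus hauckii, particularly in summer blooms at about this latitude. Its Richelia can fluoresce only red and disappear against the membrane, so those hosts have to be examined alive and gently crushed on glass. My season and location fit, but my hosts are H. membranaceus and Rhizosolenia. Their symbionts appear orange on filters, just as I am seeing. With no H. hauckii in the samples, the ordinary direct count is appropriate.

1. I will log each filter's station, depth and volume.
2. I will scan the whole membrane where practical. On crowded ones I will count randomly chosen fields of known area, so that the volume examined is 1.5 litres times the fraction of the filtration area scanned.
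3. For each host species, I will tally all readable cells, those containing yellow-orange trichomes, and their heterocysts. Cells buried under debris will be listed separately.
4. I will divide occupied hosts by hosts scored to get prevalence, keeping readable empty cells in the denominator.
5. I will divide the heterocyst total by the volume examined to get heterocysts per litre, first by host species and then combined.

Neighbouring cells in a chain are related, so I will cover many chains and use variation among chains and fields to judge uncertainty. The Rhizosolenia estimates will be less precise because those cells are scarce, and I will give the raw counts alongside them.

Since I am identifying hosts anyway, I will notice if the species change farther along the transect. For this box, the filters supply both requested numbers, and I can begin counting this afternoon.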